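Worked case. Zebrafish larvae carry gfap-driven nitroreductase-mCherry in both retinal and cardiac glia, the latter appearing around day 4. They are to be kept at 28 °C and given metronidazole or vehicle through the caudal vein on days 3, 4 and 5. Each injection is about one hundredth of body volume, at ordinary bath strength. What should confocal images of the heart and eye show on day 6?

One might fear that treatment starts before the target cells exist, but dosing continues through and beyond their appearance.

Notice instead the order in which the tissues are reached. A small, concentrated dose takes time to spread, so the first site downstream can be heavily exposed even when the final average is slight. Distant sites may be fully accessible and still receive too little to respond.

Here the first organ is the heart, and the eye is a distant site. Dividing by body volume predicts almost no ablation, and so underestimates the cardiac effect. Reasoning from the drug's ability to enter nervous tissue overestimates the retinal one.

At a suitable dose, expect a clear fall in cardiac mCherry and little retinal change, despite the shared transgene. First-pass exposure is the probable explanation, although it is unmeasured and gives no percentage loss. Begin with about eight larvae per group, subtract background, and express loss in each organ as 1 − treated mean / vehicle mean. Lower the dose if both signals fall, and use larger groups before claiming that the retina is spared.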